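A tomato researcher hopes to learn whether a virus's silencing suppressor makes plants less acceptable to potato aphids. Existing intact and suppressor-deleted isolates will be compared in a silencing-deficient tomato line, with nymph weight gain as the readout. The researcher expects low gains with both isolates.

Similar weight gains can come from opposite feeding responses.

**1. Where is this known?**

On dcl2/4 Arabidopsis, cucumber mosaic virus Fny stunts Myzus persicae US1L with or without its suppressor, but deters feeding only without it.

**2. Must tomato behave likewise?**

No, but it warrants checking. Test mock and both isolates in normal and deficient tomatoes concurrently, confirm titers, and supplement weighing with electrical feeding recordings and recovery on uninfected plants.

**3. Which comparison decides?**

Use normal tomato with intact virus as the benchmark, and interpret each isolate by whether growth, feeding and recovery all match it.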